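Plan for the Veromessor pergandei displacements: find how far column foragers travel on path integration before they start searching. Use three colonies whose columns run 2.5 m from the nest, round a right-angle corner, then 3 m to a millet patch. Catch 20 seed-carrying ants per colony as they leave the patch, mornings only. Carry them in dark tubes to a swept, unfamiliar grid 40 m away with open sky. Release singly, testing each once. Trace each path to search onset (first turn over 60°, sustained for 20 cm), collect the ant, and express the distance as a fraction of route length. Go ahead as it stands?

I want these runs to reflect path integration alone, so could anything else steer or stop the ants? A swept, unfamiliar grid 40 m away should remove trail odour and familiar nearby views, while open sky preserves the celestial compass. The short trip in darkness allows little forgetting or movement of the sun. Seed carriers should be motivated to go home, mornings limit heat escape, and single tests prevent learning. I am content with all that.

The denominator bothers me more. The route is 5.5 m long, but an integrator holds the straight line home, which for legs of 2.5 and 3 m is about 3.9 m. An ant that ran off her entire vector perfectly would therefore score 0.71. I would report that column foragers give up about seven tenths of the way home when they had actually gone the whole distance. All three colonies share the geometry, so their agreement would only make the mistake more convincing.

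Can I simply divide by 3.9 instead? That assumes they head for the nest. If they first retrace the direction of the column, they might run 3 m and then turn where the corner belongs. That right angle would satisfy my search criterion, and I would score 0.77 for an ant still travelling home. Fortunately, the bearings to the corner and the nest differ by about 40°, which twenty ants per colony should resolve. What follows the turn also helps, since a second straight leg looks quite unlike search loops.

I will go ahead with the same colonies and handling, but express distance as a fraction of each colony's measured straight line from patch to nest. I am sure of that correction, whereas turning at the remembered corner is only a risk. To cover it, I will align the traces with both compass bearings and follow each ant for a few metres beyond her first qualifying turn, accepting it as search onset only if looping follows.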